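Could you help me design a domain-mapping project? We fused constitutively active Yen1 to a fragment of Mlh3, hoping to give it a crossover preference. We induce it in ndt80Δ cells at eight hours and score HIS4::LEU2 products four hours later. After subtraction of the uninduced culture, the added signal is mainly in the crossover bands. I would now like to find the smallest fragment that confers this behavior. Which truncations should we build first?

Cells held in ndt80Δ arrest go on making double-strand breaks and turning them into noncrossovers. Your fusion probably cuts some of the young intermediates involved, so the noncrossovers it creates are offset by those it prevents. Even unfused active Yen1 can look crossover-specific this way, so you may have no acquired preference to map.

Before making truncations, move the fusion and unfused Yen1 into a REC104-FRB anchor-away background. Include inducible Cdc5 in mus81Δ as a crossover-biased reference.

Let 80–85% of cells reach full synapsis, then give 1 µg/mL rapamycin to halt breakage. Establish when junctions, crossovers and noncrossovers stop changing with rapamycin alone, usually after about an hour. Only then take a starting sample and add 4 µM β-estradiol. At twelve hours, calculate (final − starting crossovers) / (final − starting noncrossovers) within each induced culture.

Expect unfused Yen1 near one. If the fusion is similar while the reference is biased, shelve the truncations. If it is clearly higher, begin with large deletions and assay them identically, since this single-hotspot measurement will not reliably rank subtle effects.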